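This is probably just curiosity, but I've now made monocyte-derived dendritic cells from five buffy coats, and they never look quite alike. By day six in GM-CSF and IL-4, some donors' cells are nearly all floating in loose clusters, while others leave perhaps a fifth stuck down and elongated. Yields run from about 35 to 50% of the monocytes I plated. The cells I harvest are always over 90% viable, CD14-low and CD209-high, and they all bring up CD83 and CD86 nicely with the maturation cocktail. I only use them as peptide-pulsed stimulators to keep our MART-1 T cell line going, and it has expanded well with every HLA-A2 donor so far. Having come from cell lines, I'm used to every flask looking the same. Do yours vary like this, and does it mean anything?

Yes, that much variation is normal for monocyte-derived dendritic cells, and yours sound healthy. A yield of 35 to 50% is respectable, and loose clusters alongside some elongated, adherent cells is a typical day six picture.

Donors differ in their monocyte subsets and cytokine responsiveness, and buffy coats differ in platelet content and time before processing, all of which can affect sticking. The attached cells are probably a little more macrophage-like, or just dendritic cells holding on more firmly. For your purpose it means very little, since the cells you harvest have the right phenotype, mature properly and expand your MART-1 line.

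I'd carry on as you are, collecting the floating and loosely attached cells with a gentle rinse and leaving the rest. When an HLA-A2 donor gives you plenty, freeze the spare cells in single-use aliquots so that a restimulation never has to wait for a buffy coat.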